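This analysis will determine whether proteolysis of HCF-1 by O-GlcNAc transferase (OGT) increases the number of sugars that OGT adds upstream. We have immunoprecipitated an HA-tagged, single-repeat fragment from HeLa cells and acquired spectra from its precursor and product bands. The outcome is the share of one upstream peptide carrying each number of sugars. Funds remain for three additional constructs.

The primary comparison will be wild type against a docking mutant, with alanines replacing repeat threonines 17, 19, 21 and 22. A repeat deletion will provide confirmation. Both must resist cleavage. Similar glycosylation across these constructs, precursor and product will indicate that proteolysis contributes little, whereas a shared mutant shift could reflect lost cleavage or lost recruitment.

A cleavage-site substitution will serve only as an artifact comparison, because even conservative changes suppress nearby glycosylation, probably by sequestering OGT. That effect's size is poorly established and will be judged against replicate variation.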